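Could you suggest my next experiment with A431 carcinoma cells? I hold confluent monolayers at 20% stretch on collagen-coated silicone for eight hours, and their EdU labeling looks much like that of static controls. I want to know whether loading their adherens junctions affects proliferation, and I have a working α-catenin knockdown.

Inhibit focal adhesion kinase (FAK) from two hours before stretch until fixation, starting with 10 µM PF-573228, in static chambers too. Stretch can activate growth-promoting FAK even with few visible focal adhesions, concealing a junctional brake.

Measure stretched-to-static EdU ratios for vehicle, drug, drug with control knockdown, and drug with α-catenin knockdown. A ratio that drops below one with drug and recovers with α-catenin loss supports junctional inhibition.

Findings vary among labs, so test this in your cells, checking that stretch increases basal FAK phospho-Tyr925 and the drug blocks the increase.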